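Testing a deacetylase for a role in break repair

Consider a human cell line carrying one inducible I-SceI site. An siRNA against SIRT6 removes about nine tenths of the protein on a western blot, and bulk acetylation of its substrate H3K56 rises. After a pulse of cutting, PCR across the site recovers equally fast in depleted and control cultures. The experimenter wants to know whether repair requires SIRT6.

These data cannot decide the question, because the remaining tenth may amply supply one break. Perform chromatin immunoprecipitation beside the cut for SIRT6 and H3K56ac before induction, at its end, and throughout repair. Express signals as percent input, subtract IgG, and normalize acetylation to total H3. Wherever non-targeting controls clearly exceed background, divide knockdown occupancy by control occupancy. Effective depletion keeps SIRT6 near background and local acetylation high throughout. If SIRT6 still arrives, even late, report that repair was unchanged at the depletion achieved and that the requirement remains unresolved.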